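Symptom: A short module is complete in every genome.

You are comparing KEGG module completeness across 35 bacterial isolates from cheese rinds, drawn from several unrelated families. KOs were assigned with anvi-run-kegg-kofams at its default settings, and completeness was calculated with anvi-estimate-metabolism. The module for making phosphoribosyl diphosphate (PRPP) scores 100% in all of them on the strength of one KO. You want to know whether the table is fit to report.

Diagnosis: This pattern can be an artifact when an annotator accepts every match to KOfam profiles that lack a bit score threshold. MicrobeAnnotator v2.05 does so regardless of score or e-value, and its calls for those KOs must be removed or rescored before completeness is calculated.

Your calls came from anvi'o with default settings, which skips those profiles, so that source of false completeness is absent. Anvi'o also already recovers divergent homologs that fall below an existing threshold, and does so only when all of a protein's qualifying hits indicate the same KO.

The result has an ordinary explanation. A single enzyme makes PRPP, and nearly all bacteria need it to build nucleotides, so unrelated families should share this module.

Action: Report the table as calculated, with no extra filtering or rescoring. Give the anvi'o version, the KEGG snapshot and the completeness cutoff in your methods, and describe the modules as predicted capacities, as you would for any genome annotation.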